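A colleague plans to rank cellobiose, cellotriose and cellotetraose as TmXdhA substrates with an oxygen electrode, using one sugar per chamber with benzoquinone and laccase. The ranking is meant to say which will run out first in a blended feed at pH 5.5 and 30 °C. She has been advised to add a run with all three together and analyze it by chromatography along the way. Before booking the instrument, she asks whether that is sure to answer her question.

Yes, provided that she resolves each compound and samples before conversion is complete. The added run directly measures the order of consumption, so it works whatever produces that order.

The electrode plan alone would mislead her. TmXdhA converts these sugars at similar speeds separately, and their kcat/KM values are almost the same, yet it takes cellotetraose fastest from a blend. Putting the blend in the electrode chamber would not settle the matter, because total oxygen uptake does not identify the sugar being oxidized.

She should combine the sugars at 5 mM each under her intended conditions and run each alone in parallel, all in triplicate. The blend gets three times the dehydrogenase and laccase used for one sugar. At 1, 3, 7 and 24 hours, she should quantify every sugar and its acid by calibrated hydrophilic interaction chromatography with evaporative light scattering detection. Fully converted samples cannot show which went first.

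My recommendation is to book the chromatograph and take the ranking from the partly oxidized blend.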